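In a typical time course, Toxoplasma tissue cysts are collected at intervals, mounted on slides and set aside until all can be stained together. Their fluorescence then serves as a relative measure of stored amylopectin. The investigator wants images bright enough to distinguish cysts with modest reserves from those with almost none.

The customary way to preserve a glucan is with alcohol, but methanol fixation and storage at −20 °C cost these cysts brightness. Periodic acid–Schiff signal depends on how much polymer remains and how strongly it fluoresces once stained. Amylopectin is water-insoluble, so alcohol offers little gain in retention. Meanwhile, the overall signal falls, pushing modest reserves toward background even though trends persist. Aqueous handling is therefore the better choice. Fix all slides for 30 minutes with 4% paraformaldehyde, and leave them in phosphate-buffered saline at 4 °C until the batch is stained.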